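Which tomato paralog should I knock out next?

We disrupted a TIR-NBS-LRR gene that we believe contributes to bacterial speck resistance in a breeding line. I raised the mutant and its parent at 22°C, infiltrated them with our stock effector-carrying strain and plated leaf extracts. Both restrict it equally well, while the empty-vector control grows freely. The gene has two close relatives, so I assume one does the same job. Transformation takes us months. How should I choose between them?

**Best answer:** All your counts come from one temperature. A backup can work in cool conditions and fail with slight warming while the main receptor keeps working. In Arabidopsis Col-0, an RPS4 knockout can resist DC3000(avrRps4) like wild type at 22°C and be fully susceptible at 24°C. Part of that cover comes from SNC1, a gene specific to that accession. Rule out something similar before transforming anything.

1. Grow and infect both lines at 22°C and 24°C, in successive runs if you have one chamber. You need a setting at which the parent stays resistant.
2. Put a logger level with the leaves. Match humidity, lighting, plant age and dose between runs, and count on days 0, 2 and 4 if that suits your tomato assay.
3. Give each line both strains. Protection is the mean log10 count with empty vector minus the mean log10 count with effector. The parent's protection minus the mutant's estimates your gene's nonredundant contribution at that temperature.
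4. If both lines remain strongly and equally protected, try slightly warmer. If the parent has no protection, you have gone too high or the assay failed. If the empty-vector strain grows poorly in the mutant, suspect raised basal defense. Repeat any difference independently.
5. Only then pursue the backup, comparing the parent, both single mutants and the double at both temperatures. Consider other resistance genes in your line as well as the paralogs.

State the cultivar and temperature with every result. So far, you can say only that the gene was not detectably required at 22°C.

The 24°C window rests on one Arabidopsis receptor in one laboratory, and findings elsewhere are mixed, so let your pilot decide whether tomato has one. Some backups survive warming, and you may still need that second knockout.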